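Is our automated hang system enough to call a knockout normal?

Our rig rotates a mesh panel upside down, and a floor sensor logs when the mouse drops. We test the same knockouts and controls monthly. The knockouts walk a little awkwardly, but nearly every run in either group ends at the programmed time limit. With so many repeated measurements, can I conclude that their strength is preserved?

The natural first move is a mixed model across months, but extra precision won't help. Mesh lets even markedly weak mice park themselves, hook their hind feet and wind their tails through, and your sensor scores that like vigorous climbing. Add a camera and score those tactics. Then hang each mouse from a 3 mm rod between posts, over padding, for three tries of up to a minute. Time falls and note which animals swing their hind feet up and travel. Reaching a post is a pass. Until then, strength remains an open question.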